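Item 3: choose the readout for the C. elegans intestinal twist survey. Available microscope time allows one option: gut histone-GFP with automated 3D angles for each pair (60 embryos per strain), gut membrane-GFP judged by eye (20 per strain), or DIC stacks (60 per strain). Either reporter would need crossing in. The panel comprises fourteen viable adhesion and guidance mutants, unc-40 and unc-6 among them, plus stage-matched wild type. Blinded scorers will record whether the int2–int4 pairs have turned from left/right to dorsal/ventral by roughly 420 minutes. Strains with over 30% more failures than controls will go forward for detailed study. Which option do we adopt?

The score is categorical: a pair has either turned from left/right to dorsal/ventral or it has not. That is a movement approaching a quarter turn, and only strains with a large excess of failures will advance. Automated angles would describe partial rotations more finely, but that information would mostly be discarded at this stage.

What matters first is whether each method puts a pair in the right category. DIC and histone-GFP chiefly locate nuclei, whereas twist is a movement of whole cells. Nuclei can move within cells, and agreement in wild type would not guarantee agreement when guidance or adhesion is disturbed. A strain wrongly called normal would never reach follow-up.

Whether the two actually come apart cannot be settled by thought. Limited experimental evidence indicates that nuclei can lie dorsal and ventral while their cells remain left and right, making an almost complete failure look minor. How widely this occurs across genotypes is unknown.

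Twenty embryos per group give a standard error on the difference of at most about 16 percentage points, against 9 with sixty. That blurs borderline strains, but severe defects should stand out, and extra embryos cannot remove a bias.

Adopt membrane-GFP at 20 embryos per strain. Call a ring turned only when both cell boundaries have moved the same way, leaving one cell dorsal and one ventral. In the first unturned rings, note where the nuclei lie to see whether they would have misled here.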